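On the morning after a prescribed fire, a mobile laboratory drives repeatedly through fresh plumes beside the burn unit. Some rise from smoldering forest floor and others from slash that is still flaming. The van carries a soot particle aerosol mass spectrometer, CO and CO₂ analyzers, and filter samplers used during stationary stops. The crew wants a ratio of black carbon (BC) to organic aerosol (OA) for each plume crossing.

Begin with how the ions arise. Soot absorbs the 1064 nm laser light, vaporizes and yields carbon clusters. In smoldering plumes, the laser probably also chars organics, so the measured signal contains both airborne soot and carbon made inside the instrument. Both vanish with the laser off, and their ions have identical masses, so neither subtraction nor peak fitting separates them.

Cluster size offers a practical separation. The excess falls mainly in C₅⁺ and above, which can hold about 90% of the signal. If only the remaining tenth represents soot, the full sum is tenfold too high. Because C₅⁺ leads the excess, the sum must end at C₄⁺. The calculation follows from this.

1. Fit clusters through C₂₅⁺ at high resolution, resolving C₅⁺ from C₂H₄O₂⁺ at m/z 60. Subtract the background outside each plume.

2. Retain m/z 12, 24, 36 and 48 for every crossing. Organics also yield C₁⁺, so estimate it as C₃⁺ times the calibrant's C₁⁺/C₃⁺ ratio.

3. Nitrate-equivalent signal equals mass times relative ionization efficiency (RIE) times collection efficiency (CE). Hence BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), with RIE calibrated on those ions.

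4. Divide by OA from identical laser-on intervals. Laser-off OA tends to read lower and would raise the ratio.

5. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against modified combustion efficiency, ΔCO₂/(ΔCO₂ + ΔCO). A fraction nearing 0.9 with strong C₅⁺ points to the artifact.

6. At stops in both plume types, obtain thermal-optical elemental carbon (EC) and organic carbon (OC), correcting OC for vapor with quartz behind Teflon. Compare restricted and full-sum BC/OA with EC/(1.8 × OC), replacing 1.8 with measured OA/OC if available. Both should roughly match for flames, but only the restricted ratio for smoldering.

That check matters because the evidence is narrow, charring is inferred, and absolute BC remains unvalidated. A single-particle soot photometer is a weaker reference, since its laser can char organics too.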